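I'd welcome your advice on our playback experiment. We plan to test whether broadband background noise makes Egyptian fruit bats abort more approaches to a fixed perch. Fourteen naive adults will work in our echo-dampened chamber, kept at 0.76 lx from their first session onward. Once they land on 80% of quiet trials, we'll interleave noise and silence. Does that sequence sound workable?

What stands out is that your naive bats would begin at 0.76 lx. Started there, they won't reach your quiet baseline even in a hundred trials or thereabouts. Bats well practiced in the light reach it and promptly regain it after dimming.

Run the quiet training at 28 lx until each scores 80% or higher on two consecutive days, followed by roughly 90 further lit trials. Keep the perch in its original spot and retrain at 0.76 lx. Switch on the noise only when the bat has met the same standard there.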